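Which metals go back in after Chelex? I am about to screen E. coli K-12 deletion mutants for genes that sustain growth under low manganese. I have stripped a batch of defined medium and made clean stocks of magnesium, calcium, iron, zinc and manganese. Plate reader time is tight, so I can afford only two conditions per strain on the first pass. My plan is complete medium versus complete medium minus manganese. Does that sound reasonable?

Return only 1 mM MgCl₂ and 100 µM CaCl₂, and make your two conditions that base with and without 1 µM manganese. Your proposed pair contains iron throughout, and 1 µM iron can restore growth to the very mutants you want. Keep that pair only if your question concerns iron-rich conditions.

Start the overnights in the base too, and dilute 1:100. First check that wild type grows measurably, ideally beside a known sensitive mutant. If necessary, add the minimum supplement that allows growth while preserving that mutant's defect.

Score mutant OD divided by wild-type OD, blank-corrected and before saturation. A candidate falls below one in the base and moves toward one with manganese.

Then give candidates the full panel: no addition, 1 µM manganese, iron or zinc individually, and all three. Don't discard those that iron rescues. Masking has been seen for one gene in another species, and this panel tests it in yours.

Finally, a base lacking three metals cannot prove specificity. Check that calprotectin produces the defect and that a variant unable to bind manganese does not.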